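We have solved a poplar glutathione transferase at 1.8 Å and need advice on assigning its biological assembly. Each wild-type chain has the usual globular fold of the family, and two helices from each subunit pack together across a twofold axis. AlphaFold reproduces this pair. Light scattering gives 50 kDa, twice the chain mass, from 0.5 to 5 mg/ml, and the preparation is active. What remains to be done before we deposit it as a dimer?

The thing to consider is whether these chains could plausibly make a very different object of equal mass. That happens with isolated coiled coils, whose helices can repack at little energetic cost. A crystal and a prediction may then both show a long rod while the dissolved protein forms a short bundle of two hairpins, and X-ray scattering is needed to measure its dimensions.

Your subunits, however, have an established globular fold. The interface helices are anchored in folded domains and are not free to rearrange that way, so the standard assignment is appropriate.

1. Run PISA to confirm that this interface stands out from the other lattice contacts in buried area and predicted stability.
2. Superpose the pair on related glutathione transferases to confirm that it is the familiar family dimer.
3. Deposit that assembly, including the symmetry operation if one generates the partner chain.
4. Report the constant solution mass and the prediction as supporting evidence.

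You need no additional shape measurement for this conclusion.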